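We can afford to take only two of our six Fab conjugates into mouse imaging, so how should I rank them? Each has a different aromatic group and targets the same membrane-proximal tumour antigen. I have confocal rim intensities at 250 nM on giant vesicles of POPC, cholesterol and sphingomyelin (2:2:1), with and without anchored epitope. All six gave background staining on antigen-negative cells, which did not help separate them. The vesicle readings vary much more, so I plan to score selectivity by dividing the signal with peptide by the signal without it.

Remeasure before ranking, because that score could discard your best candidate. Aromatic groups can attach a Fab directly to uncoated bilayers, and cholesterol encourages this. Cells are probably shielded by their glycocalyx, so your vesicles may exaggerate both target binding and off-target risk, by a different amount for each conjugate.

Give the vesicles a substitute coat. Keeping the other lipids at 2:2:1, prepare peptide-free batches with 0–5 mol% DSPE-PEG2000. Apply your stickiest conjugate at 250 nM for 15 minutes, then divide equatorial rim intensity by background for at least 20 vesicles per batch. Select the least PEG that brings it down to the unmodified Fab's reading, probably around 3 mol%.

On that formulation, test all six and the parent against no peptide, intact epitope and an epitope with its key residues changed to alanine. Rank by intact-epitope signal among those that leave both controls at background, and confirm your two choices on cells with and without antigen. The recipe derives from a single Fab, and matching cellular specificity does not guarantee matching affinity.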